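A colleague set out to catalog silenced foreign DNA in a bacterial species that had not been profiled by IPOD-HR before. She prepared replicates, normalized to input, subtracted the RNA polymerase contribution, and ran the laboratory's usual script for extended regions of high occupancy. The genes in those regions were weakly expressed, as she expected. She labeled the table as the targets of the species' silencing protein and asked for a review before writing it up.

Rerun the caller on the scores multiplied by −1, with thresholds recomputed from the inverted data. The present table cannot contain any silencer-bound DNA that is depleted from the interphase, and a gentler cutoff would not recover it. Weak expression does not validate the label, either. In *Vibrio cholerae*, positive domains are silent but relatively GC-rich and enriched for metabolic genes, while negative domains are AT-rich and overlap H-NS binding extensively. That assignment relies largely on ChIP-seq from another strain, so she must establish the sign in her own species.

Both runs should follow the same rules. She should smooth the robust z-scores over 256 bp and 512 bp, then seed where the latter track's median across 1,024 bp or more passes the former's 90th percentile (75th for a loose set). Each seed grows while its median clears the threshold and stops at a zero crossing. The two outputs stay separate.

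Next, each trough must show depletion in IPOD versus input before polymerase is subtracted, since that correction can make busy genes look negative. Calls of either sign also need low transcription, agreement across replicates, and enough uniquely mapped input reads. Repeats that map badly count as missing data.

To decide which class deserves her label, she should inspect known silenced islands and test both classes against the remaining genome for AT content, mobile elements, and any known binding sites. The permutations must preserve domain lengths, and selecting AT-rich domains beforehand would make the test circular. If known targets prove positive, her original calling suffices for them.

Should a silencer deletion become available, she can look for increased polymerase and transcripts within each wild-type domain, as only some may respond. Scores in depleted domains should go up when the protein responsible is gone. Until binding or deletion evidence arrives, the table should be headed "candidates."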